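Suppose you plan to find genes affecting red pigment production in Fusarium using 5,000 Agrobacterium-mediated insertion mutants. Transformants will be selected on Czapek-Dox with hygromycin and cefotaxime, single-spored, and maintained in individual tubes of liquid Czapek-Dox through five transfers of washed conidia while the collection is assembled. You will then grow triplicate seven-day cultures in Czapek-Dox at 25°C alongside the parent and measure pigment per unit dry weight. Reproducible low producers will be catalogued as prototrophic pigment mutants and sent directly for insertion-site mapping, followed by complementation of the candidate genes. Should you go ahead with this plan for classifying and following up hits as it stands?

We want low pigment to point to a pigment gene, so let's first ask whether a nutritional defect could produce the same result. In a collection raised on rich medium, auxotrophs survive and can then look pale when assayed on minimal medium, which would make a separate prototrophy test necessary. Here, though, we select on Czapek-Dox, with sucrose as the carbon source, nitrate as the nitrogen source, and no amino acids or vitamins. An auxotroph should fail at that first step.

Could one persist on stored reserves or nutrients from its neighbours? Perhaps on the selection plate, but we then single-spore it and pass washed conidia through five transfers in its own tube. That removes cross-feeding and dilutes away carryover. Anything reaching the assay has repeatedly demonstrated prototrophy, and another minimal-medium plate would tell us nothing new.

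We might still recover slow growers, including leaky metabolic mutants. Measuring pigment per unit dry weight prevents us from scoring less mycelium as less production, and the same weights will reveal any severe growth defect. Some hits may act indirectly, through nitrogen regulation or culture pH, but these still fall within our search for genes affecting pigment. Triplicates beside the parent deal with ordinary culture variation.

Finally, we need the insertion to be responsible for the phenotype. Agrobacterium can leave rearrangements or additional insertions, and Fusarium can throw spontaneous pale variants during serial transfer, so some mapped sites will probably be innocent. However, our catalogue claims only a reproducible phenotype, and we assign a gene only after complementation, which is the test that exposes those cases.

There is little risk of misclassifying auxotrophs, and the planned follow-up covers the risk of blaming the wrong gene. We should go ahead as it stands.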